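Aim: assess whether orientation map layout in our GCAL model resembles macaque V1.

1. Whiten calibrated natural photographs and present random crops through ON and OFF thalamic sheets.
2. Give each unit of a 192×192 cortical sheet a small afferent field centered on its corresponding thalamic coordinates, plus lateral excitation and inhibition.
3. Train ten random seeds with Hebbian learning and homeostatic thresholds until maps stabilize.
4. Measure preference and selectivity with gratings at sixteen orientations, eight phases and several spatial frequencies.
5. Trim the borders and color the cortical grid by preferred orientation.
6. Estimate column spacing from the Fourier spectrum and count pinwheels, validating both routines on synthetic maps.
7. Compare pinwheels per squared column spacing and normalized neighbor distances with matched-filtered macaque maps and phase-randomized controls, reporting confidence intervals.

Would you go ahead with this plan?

A convincing pinwheel count could still mislead if the picture being analyzed did not represent cortical space, and synthetic validation would never reveal that. So I first ask whether neighboring positions on this grid really are neighbors in the model. Here they are, because each unit has a retinotopically placed afferent field and interacts laterally across the sheet. Coloring the grid therefore displays a layout the network actually developed. The wiring imposes retinotopy, but it leaves orientation preference to be learned.

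Next I wonder whether the measurement could manufacture structure. Gratings at a single phase or spatial frequency could misassign preferences, but sixteen orientations, eight phases and several frequencies sample the responses well. Truncated connections distort the edges, which are trimmed. Photographs and square grids can favor cardinal orientations, but natural scenes carry that bias for animals too, and any resulting distortion is a property of the model that the comparison should be allowed to judge.

Resolution also seems adequate. If a column period spans roughly twenty units and about 160 remain across the trimmed sheet, I get roughly 64 squared spacings and perhaps 200 pinwheels per map. Errors in spacing matter because that value is squared, but the estimator is validated, and matched filtering limits differences caused by smoothing.

My strongest doubt is that random maps with a narrow band of spatial frequencies can also give pinwheel densities near pi, so matching macaque density alone would say little. However, the phase-randomized controls and neighbor distances test whether the agreement goes beyond what the spectrum supplies. If all three kinds of map proved indistinguishable, the resemblance would be real but generic. The stated aim concerns layout, so it does not require showing that macaques develop their maps by the same mechanism.

I would go ahead as planned. I am fairly confident that the risk of an artifactual match is low, because the sheet has meaningful geometry and the comparisons already address the plausible alternatives.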